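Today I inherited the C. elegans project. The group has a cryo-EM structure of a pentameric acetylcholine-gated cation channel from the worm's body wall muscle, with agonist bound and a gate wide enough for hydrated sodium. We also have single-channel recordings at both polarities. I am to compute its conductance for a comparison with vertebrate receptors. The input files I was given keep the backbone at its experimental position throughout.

A wide gate doesn't tell me whether sodium can reach it. If the extracellular domain is too compact, these inputs will lock its side entrances narrow, and I could mistake a severalfold shortage of inward current for a species difference.

So I need free relaxation, which can take over half a microsecond. After 5 ns at 5 kcal/mol/Å², a 20 ns release and 25 ns free, I'll run four 1 µs trajectories with no field or backbone restraints, keeping only 0.25 kcal/mol/Å² agonist tethers. I'll discard everything before domain RMSDs, hydration and opening radii settle, then commit to two representative, water-filled snapshots.

Each snapshot becomes its own restraint reference at 5 kcal/mol/Å², with the original model as a control. I'll apply 0, ±100 and ±250 mV (field = voltage/box height), three times for 150 ns each. Net charge over time gives current, and I'll compare both slopes and their ratio with our recordings.

That comparison matters because support for this approach is narrow, and I expect only partial correction.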